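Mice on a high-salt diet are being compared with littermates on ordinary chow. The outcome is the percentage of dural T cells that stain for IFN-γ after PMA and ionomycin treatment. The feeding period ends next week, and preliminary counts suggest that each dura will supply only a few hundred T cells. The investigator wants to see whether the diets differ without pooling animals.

Stimulate each dura intact, for four hours at 37°C with brefeldin A present, and only then digest it with collagenase D and DNase I and stain. This follows from how the percentage arises. Only the n surviving cells count, so a positive fraction p has error √(p(1−p)/n), which doubles if survivors fall to a quarter. Preparation should therefore favour survival, and stimulating already digested dura reportedly lowers it substantially. Because that evidence is thin, confirm it by comparing viability and live T cell counts under both orders in a few matched duras.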